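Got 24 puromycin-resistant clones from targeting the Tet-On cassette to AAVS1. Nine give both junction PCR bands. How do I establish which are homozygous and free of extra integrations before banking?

Use a PCR for the unmodified allele to establish zygosity, then count cassette copies by droplet digital PCR (ddPCR). You want no wild-type allele, two copies and no backbone.

1. Freeze backups of all nine, and extract DNA after several passages so residual plasmid doesn't mislead you.

2. Amplify across the insertion site, with at least one primer outside the homology arms and parental DNA as a control. A wild-type band means a heterozygous or mixed clone. Its absence only suggests homozygosity, because deletions can remove a primer site.

3. Run PCRs for donor backbone and the nuclease plasmid, and set positives aside.

4. Measure puromycin resistance gene and rtTA copies against RPP30. Two copies without a wild-type band supports clean homozygosity. One without that band suggests a damaged second allele. More than two, or two with the band, suggests extra integration. Subclone anything giving fractional values.

5. Sequence the junctions and cassette in your best three, then check karyotype, mycoplasma, pluripotency markers and uniform induction before banking.

Without ddPCR, use qPCR against a known single-copy line, or a Southern blot with internal and external probes, which also reveals concatemers. If none is homozygous, a clean heterozygote usually induces well enough. Test induction after differentiation too, since Tet cassettes can silence even at AAVS1.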